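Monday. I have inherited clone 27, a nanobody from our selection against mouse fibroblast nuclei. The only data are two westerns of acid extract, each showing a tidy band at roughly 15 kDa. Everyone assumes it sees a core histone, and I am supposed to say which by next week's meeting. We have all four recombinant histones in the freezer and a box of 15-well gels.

My instinct is one histone per lane, but that assumes the band is one polypeptide. H2A and H2B run almost together and may pair up again on the membrane once the SDS leaves. If 27 needs that dimer, I would get four empty lanes and go chasing modifications. So the pairs belong on my first gel.

Lane 1 gets ladder and lane 2 extract. Lanes 3–6 get H2A, H3, H2B and H4, in that order, so spillover cannot unite partners. Lane 8 gets H2A with H2B, lane 9 H3 with H4, and lane 10 all four. Lanes 13–15 get ladder, extract and all four again. Spare wells get sample buffer.

I'll borrow assembled complexes if possible, and otherwise mix equimolar amounts. I'll start around 0.5–1 µg per histone, identical alone and mixed, and adjust against the histone staining in an extract load that gives signal. I must copy the old gel and transfer settings, since sharper separation could remove the overlap.

After checking transfer with Ponceau, I'll cut through lane 13. Lanes 1–12 see nanobody, and the rest sees only detection reagents.

A lone histone lighting up means it is sufficient. A positive pair with negative components means partner dependence. If only the full mixture works, I'll drop each histone in turn.

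Partner dependence would need two checks. For the overlay, I'll blot the partners separately, soak replicate strips in soluble partner or buffer, wash and probe, expecting signal only where both have met. For ELISA, I'll coat dilutions from about 10 µg/mL of single histones, H2A–H2B dimers, H3–H4 tetramers and nucleosomes. An irrelevant nanobody will show background, and conventional histone antibodies will verify that negative subunits are present.

Modifications, variants and other proteins move up my list if complexes fail too. The precedent is slim, so I can't guess the odds. Nor would I know whether 27 touches both subunits or one folded by the other.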